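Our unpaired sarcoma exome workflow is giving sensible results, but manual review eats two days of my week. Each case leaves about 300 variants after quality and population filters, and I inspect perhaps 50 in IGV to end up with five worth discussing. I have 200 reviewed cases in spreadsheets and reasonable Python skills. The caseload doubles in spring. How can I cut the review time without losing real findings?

Use your 200 reviewed cases to build triage rules, then make the remaining reviews faster. I'd aim for 10 to 15 inspections per case.

1. Merge the spreadsheets and tally why variants were rejected, separating artifacts, likely germline and real but irrelevant calls. Treat uninspected variants as unlabeled.
2. Build a blacklist of variants rejected as artifacts in three or more cases, exempting known hotspots. Add a panel of normals from the same assay if available.
3. Rank by relevance using OncoKB or CIViC and a sarcoma gene list. Always review hotspots and damaging variants in genes such as TP53, RB1, NF1 and ATRX.
4. Demote other calls with fewer than five supporting reads, poor mapping quality, strand or orientation bias, or support only at read ends.
5. Generate one igv-reports page per case, so you stop loading BAMs and typing coordinates. This is the quickest win, so set it up this week.

Tune on the oldest 150 cases and test on the newest 50, requiring that every discussed finding survives. Then run alongside full review for ten cases, and keep demoted calls available for spot checks.

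If the queue is still too long, train a random forest on the same features, splitting by patient, and use it only for ranking. Start recording rejection reasons from a fixed dropdown now, since consistent labels will help either approach.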